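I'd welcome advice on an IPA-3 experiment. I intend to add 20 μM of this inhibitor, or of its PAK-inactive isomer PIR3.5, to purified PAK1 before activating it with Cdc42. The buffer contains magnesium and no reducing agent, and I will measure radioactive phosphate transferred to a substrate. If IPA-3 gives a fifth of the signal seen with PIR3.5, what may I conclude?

Most people would worry about reduction destroying IPA-3's disulfide, but your buffer has no reductant.

The other question is whether a chemically similar reference makes a fair zero, since one that shifts the readout in the drug's direction will understate the drug. Freshly crushed rock does this in weathering studies, yielding so much extractable material, probably from newly broken surfaces, that it masks new minerals. PIR3.5 does it in HL-60 survival assays, where it is much deadlier than IPA-3 and needs validating line by line.

That problem requires living cells to kill. You have purified enzyme, and your readout is the very activity that PIR3.5 is known to spare. Use it as your reference in the normal way, and conclude that IPA-3, added before activation, lowers PAK1 activity by about 80% relative to its isomer.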